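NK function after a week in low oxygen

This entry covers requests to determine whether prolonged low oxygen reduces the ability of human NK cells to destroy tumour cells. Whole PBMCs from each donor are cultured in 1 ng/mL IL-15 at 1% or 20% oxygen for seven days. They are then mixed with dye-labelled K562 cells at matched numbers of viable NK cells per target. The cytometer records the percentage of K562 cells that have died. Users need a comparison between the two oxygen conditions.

Keep the day 7 harvest and compare killing directly between the arms. An earlier harvest is needed when suppression is judged from NK CD107a or IFN-γ in PBMC cultures. After a week, degranulation equalizes and IFN-γ can be higher in hypoxia, apparently because dividing normoxic cells lose cytokine output. This assay records target death, and the hypoxic killing deficit persists at day 7, so the usual procedure applies.

1. Count viable NK cells in each culture at harvest. The cultures grow differently, so equal PBMC numbers may contain unequal numbers of effectors.

2. Plate several NK-to-target ratios in replicate, using the same series in both arms. A series keeps some wells away from the floor and ceiling of the assay.

3. Include wells of K562 cells alone at each oxygen level. These measure spontaneous death under the matching conditions.

4. Incubate for five hours at the assigned oxygen, using medium equilibrated beforehand. This keeps the exposure consistent through the challenge.

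5. Add a viability dye and gate on labelled targets. The label prevents dead PBMCs from being counted as killed K562 cells.

6. Calculate specific killing as 100 × (percentage dead with effectors − percentage dead alone) / (100 − percentage dead alone). Use the background from the same oxygen level so that its direct effects on targets are accounted for.

7. Plot both killing curves for each donor and compare them with a paired analysis. Donors vary considerably, and pairing makes each one their own control.

8. Report lower killing at 1% oxygen as impaired cytotoxicity under these conditions. Expect a deficit, but take its size from your own data, since published support is limited and equipment differs. State the IL-15 dose, because high doses preserve more killing in hypoxia.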